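In wild-type *Rhodobacter sphaeroides*, triparental mating to insert Tn7 can yield no colonies, even though both *E. coli* donors express RP4 conjugation machinery. Adding a conjugal helper strain recovers integrants. The usual scheme, with transposon and transposase on separate suicide plasmids, misleads because the helper looks redundant, and empty plates suggest that Tn7 does not work in this host. Why the helper works is unknown.

Include the helper from the first attempt. It costs one extra culture. These amounts and times work in *Novosphingobium aromaticivorans* and are starting points for *Rhodobacter*.

1. Grow the recipient, both donors and a helper carrying the RP4 transfer plasmid pEVS104. Use *E. coli* strains that require diaminopimelate (DAP), supplied at 300 µM.
2. Adjust each to OD600 3. Mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. Pellet at 4,000 × g, spot on antibiotic-free agar with DAP and mate for 4 hours at 30°C.
4. Resuspend in 1 mL and select for the transposon, omitting DAP to eliminate *E. coli*. Confirm insertions by junction PCR.

If colonies remain scarce, use a recipient already expressing the transposase genes, tnsABCD, from the replicating plasmid pTNS++. This substantially improves recovery over triparental mating, though not necessarily over the helper method, and adds strain construction and curing. Grow it with 25 µg/mL spectinomycin, then mate in the transposon. To cure integrants, streak without antibiotic, grow single colonies in antibiotic-free liquid for 24 hours, plate and patch for spectinomycin sensitivity. About a third lose the plasmid.

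Pre-expression may help because transient transposase expression is too low, or because only one plasmid now has to enter each cell. Both fixes apply either way.

The triparental failure and pre-expression benefit are established in one *R. sphaeroides* background. The helper also improves recovery in *N. aromaticivorans*, where triparental mating works, although variably.

For other hosts with poor yields, mate one recipient culture with and without the helper, in triplicate, including a no-transposase control for background resistance. Keep the helper if it gives clearly more integrants per viable recipient. This shows whether it helps, not why. Two failed matings are inconclusive, so check the donors and selection, then try pre-expression from a plasmid that replicates in your host.

Keep triparental mating wherever it already gives enough integrants, as when building single *N. aromaticivorans* strains. For wild-type *R. sphaeroides*, add the helper from the start.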